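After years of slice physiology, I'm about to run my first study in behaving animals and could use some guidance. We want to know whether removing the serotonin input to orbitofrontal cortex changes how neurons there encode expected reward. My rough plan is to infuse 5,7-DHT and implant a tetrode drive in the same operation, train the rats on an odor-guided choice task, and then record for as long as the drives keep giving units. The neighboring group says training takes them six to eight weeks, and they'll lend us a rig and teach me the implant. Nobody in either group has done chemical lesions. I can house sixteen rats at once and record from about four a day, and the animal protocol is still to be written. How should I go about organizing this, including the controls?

I'd train the rats first, then lesion and implant, and record roughly two to six weeks after surgery. Local 5,7-DHT largely spares the raphe cell bodies, so axons can regrow, and orbitofrontal serotonin can be back at sham levels by about three months. Your current order spends both the strongest depletion and the best unit yield on training, and confounds encoding with altered learning.

Start with a lesion pilot, ideally with help from an experienced lab, since the pace of recovery is uncertain. Use your planned infusions, and take about four lesioned rats and four shams each at two, four and eight weeks. Aim for about 80% depletion by HPLC, check noradrenaline and dopamine, and let the results fix your recording window.

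Reasonable starting conditions are 4 to 8 µg/µl free base in saline with 0.1% ascorbate, giving 0.3 to 0.5 µl at each of two or three sites per side at 0.1 µl/min. Keep it fresh, cold and dark, because it oxidizes quickly. Give desipramine (15 to 25 mg/kg i.p.) 30 minutes beforehand to protect noradrenergic axons, checking anesthetic compatibility with your vet. Add a dopamine uptake blocker if the pilot shows dopamine loss.

Plan provisionally on eight lesioned rats and eight shams, in staggered waves of two each, matched on performance. Shams get identical pretreatment, vehicle and drives. Record blind, track movement and response latencies, and analyze neurons as nested within rats. Perfuse at a fixed interval and stain for serotonin transporter around the tetrode tracks. If recording runs late, rely on the pilot to verify the procedure, and don't exclude rats for normal staining. Write the pilot, water restriction and about 25% replacements into the protocol, and practice the combined surgery, since it's long.

If acquisition is your real interest, lesion first but target the dorsal raphe, accepting widespread depletion for durability. If you want recordings before and after lesioning, build an infusion cannula into the drive.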